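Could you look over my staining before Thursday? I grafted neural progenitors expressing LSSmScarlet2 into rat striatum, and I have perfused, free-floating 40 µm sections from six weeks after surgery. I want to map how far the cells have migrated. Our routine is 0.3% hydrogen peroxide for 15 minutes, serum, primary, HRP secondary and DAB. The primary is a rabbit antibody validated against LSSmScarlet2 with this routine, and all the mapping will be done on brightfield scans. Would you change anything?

Your cells will be identified by an antibody and a brown DAB deposit, so the measurement depends only on the reporter's epitope. Peroxide is a problem when you need the native fluorescence of LSSmScarlet2, which even 0.3% for 15 minutes can abolish. You are collecting no fluorescence, and your antibody already works after this treatment. Go ahead with your routine and keep the block, since endogenous peroxidase in residual blood cells can produce misleading brown profiles.

1. Select a regularly spaced series, such as every sixth section, from a random start. Extend it well beyond the graft in both directions.
2. Wash three times for 5 minutes in PBS.
3. Incubate in fresh 0.3% hydrogen peroxide for 15 minutes at room temperature, then repeat the washes.
4. Block for an hour in 5% normal serum from the secondary's host species, with 0.3% Triton X-100.
5. Add the rabbit primary at its validated dilution and leave overnight at 4 °C. Include ungrafted tissue to reveal nonspecific binding, and leave one grafted section without primary to reveal background from the detection reagents.
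6. Wash three times, apply the anti-rabbit HRP secondary for your usual time, and wash again. Keep azide out of these solutions because it inhibits HRP.
7. Develop a test section in DAB until cell bodies stand out against a pale background. Use that time for the whole series, stop with buffer rinses, and collect the DAB as hazardous waste.
8. Mount, dry, dehydrate, clear and coverslip the sections.
9. Scan everything with the same illumination. Once you have confirmed that the controls are clean, mark each stained cell body and measure its distance from the edge of the graft core.

Summarise the distances separately for each rat, so that one large graft does not dominate your estimate of migration.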